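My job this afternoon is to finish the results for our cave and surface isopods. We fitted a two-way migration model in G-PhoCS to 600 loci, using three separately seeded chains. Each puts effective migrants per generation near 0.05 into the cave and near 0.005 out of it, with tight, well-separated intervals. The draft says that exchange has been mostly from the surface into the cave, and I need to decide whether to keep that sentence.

I would hesitate if either rate were above about one migrant per generation. That is where G-PhoCS can give different magnitudes and opposite directions on rerunning, probably because the populations are close to being one interbreeding pool. Our higher rate is 0.05, or one migrant in twenty generations, so that concern does not apply. The chains also tell the same story. I am keeping the sentence, adding both estimates with their credible intervals, and describing the exchange as limited and predominantly into the cave.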